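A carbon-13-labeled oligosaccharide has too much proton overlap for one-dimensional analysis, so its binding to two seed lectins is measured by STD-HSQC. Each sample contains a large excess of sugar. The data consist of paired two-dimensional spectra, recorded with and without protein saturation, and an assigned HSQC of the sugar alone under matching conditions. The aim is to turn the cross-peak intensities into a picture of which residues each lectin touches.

Each cross-peak comes from molecules shuttling between free and bound states. Binding transfers saturation, giving STD = (I_off − I_on)/I_off, but also shifts resonances by Δω radians per second. For bound fraction p and fast exchange at rate k, this adds roughly pΔω²/(πk) to the linewidth.

Because Δω is squared, a strongly shifted contact proton can broaden severely despite excess ligand. Its signal also decays during the HSQC transfer delays. The difference peak sinks into noise, and normalization promotes another residue to 100%.

It follows that you must first overlay each lectin's off-resonance spectrum on the free sugar's, comparing all widths and heights. Peaks already broad without protein are undetermined. If no marked selective broadening appears, calculate and normalize STD. If severe selective broadening appears, abandon that lectin's percentages. Mark broadened positions as probably involved, mark surviving STD separately, and interpret both together. Only sharp peaks lacking STD mean "no contact detected."

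This argument predicts sharpening with a competitor, which you should test, since broadening alone does not prove exchange.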